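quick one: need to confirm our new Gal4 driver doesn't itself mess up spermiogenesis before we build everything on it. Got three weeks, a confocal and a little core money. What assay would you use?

I'd screen with phalloidin, DAPI and a small fertility test, and spend the core money on transmission electron microscopy (TEM). Fertile males with aligned cones can still have many failed cysts, because good cysts supply sperm and cones can travel without enclosing spermatids.

Compare driver-only males with their background strain, at the copy number and temperature you plan to use. Book TEM and set up any crosses today, which leaves about ten days for testing at 25°C.

- Dissect 15 to 20 males per genotype, kept away from females for three days. Fix in 4% formaldehyde for 20 minutes, permeabilize in PBS with 0.3% Triton and stain for an hour.
- Score blind for tight bundles of needle-shaped nuclei, aligned actin cones, waste bags and sperm-filled seminal vesicles. Controls have occasional scattered cones too, so compare proportions per male.
- Cross 15 single males per genotype to two or three virgins each, remove the parents after three days and count pupae about five days later.
- For TEM, cross-section testes from three young males per genotype, enough for large defects only. In mature cysts (central, with dark major mitochondrial derivatives), score membrane enclosure and cytoplasm removal separately.

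If all match controls, go ahead. If TEM is delayed, proceed provisionally, with individualization unconfirmed. If only homozygotes look abnormal, suspect the insertion site, a background mutation or Gal4 dose, and work with one copy. If heterozygotes are affected too, try a lower temperature or an independent insertion.

Live phase-contrast squashes are a cheap addition for earlier defects in round spermatids.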